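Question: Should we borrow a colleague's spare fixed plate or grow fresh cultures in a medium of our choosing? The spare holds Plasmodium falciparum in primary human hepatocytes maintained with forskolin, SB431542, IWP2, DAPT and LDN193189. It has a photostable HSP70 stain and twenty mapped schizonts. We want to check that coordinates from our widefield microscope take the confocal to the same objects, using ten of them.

Best answer: Fading between instruments would be the common worry, but a photostable stain will tolerate two brief looks. The plate does involve a mixture devised for one purpose and used for another, which can mislead whenever a conclusion rests on how well it performs in the new role.

This mixture maintains hepatocyte differentiation, yet probably gives fewer, smaller schizonts than B27 medium, although three ingredients help separately. The explanation is unknown. For a growth assay, you would choose additives individually by their effects on the parasite.

Your schizonts, however, are just landmarks. The medium may well have reduced their size and number, but twenty are already mapped and you need ten. Their growth has no bearing on whether a stage reaches the right position. Borrow the plate, choose ten well-separated schizonts, transfer their coordinates, and record how far each lands from the centre of the confocal field.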